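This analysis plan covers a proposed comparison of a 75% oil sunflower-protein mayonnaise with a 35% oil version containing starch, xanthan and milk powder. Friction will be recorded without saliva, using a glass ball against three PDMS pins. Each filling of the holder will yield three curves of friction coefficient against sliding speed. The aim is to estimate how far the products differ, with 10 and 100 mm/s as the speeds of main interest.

The three curves from a filling arise from working one sample three times against the same surfaces. They therefore have different histories and will not be treated as independent replicates. In such mayonnaises, friction can decline at each sweep, proportionally more at reduced fat. A pooled mean would then dilute the product difference, and excluding the first sweep could nearly eliminate it. This holds whether the change lies in the sample or on the surface, which remains unresolved.

Data collection will follow a practical recipe that has not been shown to be optimal. Each product will be made in three batches, with new pins and four fresh loadings for each batch. A 1 g loading at 37 °C and 1 N will undergo three cycles, each consisting of a 5 min rest and a logarithmic sweep from 10⁻⁶ to 10³ mm/s. The holder and pins will be cleaned with water and ethanol and dried between loadings.

The analysis will proceed in this order.

1. Every curve will be stored with its product, batch, loading order and sweep number.
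2. At each speed, sweeps of the same number will be averaged across a batch's four loadings. The three batch means will give the product mean and its spread.
3. The ratio of reduced-fat to full-fat friction will be calculated separately for sweeps one, two and three. None will be presumed to represent the mouth best.
4. Both products will be plotted by sweep number and loading order to reveal changes in gap or ranking. Individual traces will be examined above about 500 mm/s, where later sweeps can rise or drop abruptly.

A difference limited to the first loading on new pins will prompt us to try preconditioning. Agreement among sweeps within replicate scatter for both products will permit averaging, with each loading counted once. If drift recurs in every loading, all three ratios will be reported at both speeds.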